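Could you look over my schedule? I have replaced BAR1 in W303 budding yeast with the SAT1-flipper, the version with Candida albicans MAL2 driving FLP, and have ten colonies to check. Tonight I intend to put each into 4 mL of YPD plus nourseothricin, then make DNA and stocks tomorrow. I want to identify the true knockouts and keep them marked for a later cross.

The MAL2-driven FLP is what changes your schedule. With that cassette integrated, S. cerevisiae grows on selective agar but struggles in selective liquid, so even true knockouts may give you thin cultures. Dropping the drug could cost you the marker, as the promoter leaks on glucose.

Tonight, streak onto YPD plates with 10 or 75 µg/mL nourseothricin, including the parent to check selection. Once colonies appear, spread each clone into a 2 × 2 cm selective patch. A day or two later, scrape that growth for your DNA and 15% glycerol stocks.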